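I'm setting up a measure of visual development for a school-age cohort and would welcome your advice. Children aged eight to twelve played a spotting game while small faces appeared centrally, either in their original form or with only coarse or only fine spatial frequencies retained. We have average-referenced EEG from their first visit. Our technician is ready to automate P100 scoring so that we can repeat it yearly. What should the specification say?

Check polarity in each face condition before fixing the electrodes. Have your technician plot individual conditions' grand averages at PO7, PO8, O1, O2 and Oz, with topographies around the P100. In adults, small, central high-pass faces can give a negativity at the last three sites, so conventional occipital scoring may capture something other than a P100. An all-condition average can still look normal. Adult findings are inconsistent and children may differ, so your plots have the final word.

Specify PO7 and PO8 as the default for every condition. Admit any site, including O1 or O2, only on the basis of a positive peak for all three face types.

Use a common window, starting from 60 to 140 ms and running later if the children's peaks require it. Write in no rule that fine-detail responses must be slower or weaker, because their order differs among labs.

The program should store amplitude and latency at the largest local maximum per child, condition and electrode, flagging absent peaks and picks following the N170. Model spatial frequency and hemisphere as within-child factors.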